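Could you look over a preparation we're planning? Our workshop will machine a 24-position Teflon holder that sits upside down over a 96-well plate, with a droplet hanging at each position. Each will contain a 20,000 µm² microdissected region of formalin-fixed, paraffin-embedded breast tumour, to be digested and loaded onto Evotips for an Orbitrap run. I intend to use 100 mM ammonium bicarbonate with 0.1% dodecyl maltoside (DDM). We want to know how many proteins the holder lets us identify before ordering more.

A low count from that run could make you reject a perfectly good holder. With this tissue hanging from the Teflon-based proteoCHIP EVO 96 and loaded onto Evotips, DDM reduces protein and peptide identifications, even at 0.02%, and higher doses cost more. The effect is unproven on your holder, but the design is close enough that you should start without detergent.

Change the buffer as well. Both ammonium bicarbonate and triethylammonium bicarbonate (TEAB) do best near 25 mM, where TEAB yields about a tenth more protein groups and a quarter more peptides.

1. Prepare 25 mM TEAB with no DDM, and confirm that your holder retains the droplets when inverted.
2. Cover each region with 13 µL. If you cut straight into liquid, dispense 15 µL and complete collection in about 40 minutes.
3. Turn the holder over onto a plate prechilled to −20 °C. Decrosslink for 40 minutes on a 90 °C block, leaving the block's lid off, then cool for five minutes.
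4. Add 2.5 µL of detergent-free trypsin/Lys-C at 5–10 ng/µL. Digest for one hour at 37 °C with the droplets hanging.
5. Acidify with 1 µL of 10% formic acid and spin into conditioned Evotips.
6. Build a check into that same batch, since findings on omitting DDM vary from lab to lab. Process at least five regions as above and five matched regions with 0.02% DDM in the same buffer.
7. Search the two sets separately, so that identifications aren't transferred between them. Compare protein groups, peptides and counts of the proteins that matter to you.

Adopt DDM only if it improves the identifications you need by more than the variation among replicates. Otherwise, base your order for more holders on the detergent-free counts.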